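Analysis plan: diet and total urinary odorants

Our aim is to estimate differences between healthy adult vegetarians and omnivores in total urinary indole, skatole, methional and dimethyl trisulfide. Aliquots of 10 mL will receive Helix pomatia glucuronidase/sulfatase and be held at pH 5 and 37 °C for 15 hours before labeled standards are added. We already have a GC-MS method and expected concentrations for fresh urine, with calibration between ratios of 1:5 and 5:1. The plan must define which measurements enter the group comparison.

Only measurements within calibration will enter the comparison, and obtaining them will require new spikes. Methional and dimethyl trisulfide typically emerge from this digestion at roughly ten to fifteen times their fresh levels, despite having no evident point of conjugation. Carrying over the fresh-urine spike per milliliter would usually make the dietary contrast depend on extrapolation.

Before processing participant samples, we will assay one urine in fresh, digested and enzyme-free incubated form, together with buffer containing only enzyme. Increases seen solely on digestion will stand uncorrected. We will correct for any increase in the enzyme-free aliquot and subtract any substantial blank.

Our first trial mixture will follow the rule spike = expected fresh concentration × 10 mL × anticipated rise. We will use factors of twelve for both sulfur compounds, three for skatole and 600 for indole, then adjust to the levels measured in the digested pilot. Individual samples falling out of range will be rerun with revised spikes.

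Because the origin of the extra sulfur compounds is unknown, we will compare the diets on post-treatment concentrations, described as including material released or formed by treatment.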